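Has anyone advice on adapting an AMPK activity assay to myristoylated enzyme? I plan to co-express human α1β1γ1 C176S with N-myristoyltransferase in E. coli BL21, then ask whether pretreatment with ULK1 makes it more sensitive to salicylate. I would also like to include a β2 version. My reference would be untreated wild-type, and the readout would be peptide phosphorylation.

Untreated wild-type is a poor reference because it may already carry pSer108, which stabilises the salicylate pocket. For α1β1γ1 from Rosetta (DE3), expect roughly 60% in wild-type and none detectable in C176S, though these are separately prepared and measured levels. That mutant responds poorly to salicylate yet is functional.

Your host and constructs differ, so blot parallel preparations for pSer108, pThr172 and total β, with CaMKK2-treated wild-type as a positive control. Dephosphorylate them if the mutant carries pSer108. Check the β1 mutant's function with A-769662 plus AMP.

Then try 30 minutes with ULK1 and MgATP, confirming that pSer108 appears without pThr172. Compare activation by 10 mM salicylate against the same protein incubated without ULK1. Include S108A, because ULK1 phosphorylates other sites too.

On kinase-inactive AMPK, ULK1 gives less pSer108 on myristoylated β1 and none detectable on β2, and C176S probably behaves likewise. Start with β1, include an unmyristoylated control, and compare with wild-type only after matching phosphorylation.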